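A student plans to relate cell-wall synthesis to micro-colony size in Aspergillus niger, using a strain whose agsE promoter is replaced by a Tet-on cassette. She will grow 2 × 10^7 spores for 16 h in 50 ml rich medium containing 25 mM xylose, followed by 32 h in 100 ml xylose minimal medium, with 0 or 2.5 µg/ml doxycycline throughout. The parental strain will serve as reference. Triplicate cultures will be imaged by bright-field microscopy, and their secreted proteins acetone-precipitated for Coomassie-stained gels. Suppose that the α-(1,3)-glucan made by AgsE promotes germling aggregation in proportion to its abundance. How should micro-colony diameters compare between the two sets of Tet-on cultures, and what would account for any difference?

In a Tet-on system, the transactivator binds its operator and drives transcription when doxycycline is present. Because the cassette replaces the native promoter, agsE is nearly silent without doxycycline and expressed with it. Micro-colony size in liquid culture depends strongly on how many spores and germlings clump together early on, and here the inducer is present throughout that period.

Doxycycline could confuse the comparison if it altered fungal growth directly, but 2.5 µg/ml is a low, ordinary inducing dose, well below the levels that inhibit Aspergillus.

The cultures with 2.5 µg/ml doxycycline should therefore form micro-colonies of larger diameter. Their germlings make more α-(1,3)-glucan and stick together more readily, so the same inoculum is gathered into fewer, larger pellets. Without doxycycline, the germlings carry less of this adhesive polymer and form smaller, more numerous micro-colonies, much as an agsE deletion strain would. The difference arises mainly during the first 16 h and should persist after transfer. How closely the induced cultures match the parent depends on how induced expression compares with that from the native promoter.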